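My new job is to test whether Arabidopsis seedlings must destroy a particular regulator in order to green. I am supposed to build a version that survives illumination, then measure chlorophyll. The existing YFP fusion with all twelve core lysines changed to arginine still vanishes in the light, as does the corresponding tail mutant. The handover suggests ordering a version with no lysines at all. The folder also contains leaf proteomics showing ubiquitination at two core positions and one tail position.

The chlorophyll assay means nothing unless my variant survives and still works. Removing every lysine sounds safest, but it includes all twelve core changes. One of those might protect the protein while the rest undo that protection. I could then see normal greening and wrongly decide that destruction is unnecessary. The precedent is only one protein, so I need to check this directly.

I will order the three reported sites as singles and as a triple, under an inducible promoter. The core candidates stay in despite the earlier result.

Before illumination, I will compare each variant, including the old core mutant, with wild type. A weak starting signal would make later absence hard to interpret, while a normal one would not rule out masking. Then I will score the fraction of stage-matched cells retaining YFP in independent lines. If the triple persists, I will test its likeliest site against the other two together.

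The smallest change giving reproducible persistence and normal localization goes into the greening assay, beside wild type at a similar starting abundance.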